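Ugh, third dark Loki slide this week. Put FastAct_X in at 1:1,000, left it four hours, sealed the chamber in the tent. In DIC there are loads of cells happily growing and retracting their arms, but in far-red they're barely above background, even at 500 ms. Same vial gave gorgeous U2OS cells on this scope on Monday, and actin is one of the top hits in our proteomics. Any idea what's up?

It's most likely the probe. FastAct_X barely stains Loki, possibly because it binds Lokiactin poorly, which your U2OS control wouldn't reveal. SiR-actin is similarly dim. Get the original FastAct (SPY650-FastAct, no X), which labels bodies and moving arms. Add it at 1:1,000 straight into the culture, seal anaerobically and leave at least three hours. It can roughly halve arm growth speed, so use it to locate actin and measure rates in unstained cells by DIC.

If that's dark too, the reducing medium may be dimming the dye. Open a stained chamber to air and reimage straight away.

- If it brightens, try anoxic medium with less reductant, lower power and longer frame intervals. Partly oxidised Trolox at about 1 mM may help, but check motility.
- If it stays dark, stain formaldehyde-fixed, gently permeabilised Loki in aerated buffer. Signal there suggests poor entry, so try 1:250 live, with a matched DMSO control. Otherwise, use DIC followed by immunostaining.

To rule out degradation, leave dye in your medium for four hours, then test it on fixed U2OS. If it fails, reduce the sulfide or cysteine.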